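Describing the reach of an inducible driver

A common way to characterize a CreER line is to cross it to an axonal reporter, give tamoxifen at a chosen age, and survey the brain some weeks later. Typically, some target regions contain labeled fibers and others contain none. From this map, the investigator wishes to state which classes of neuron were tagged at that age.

First prove that the reporter can display the class you intend to exclude, by inducing when that class is known to recombine abundantly. If its axons remain invisible, their absence at other ages says nothing about the driver. Reporters can express poorly in particular cell types, and because the failure recurs in every animal, a mixed population can look reliably pure. Next, repeat the original induction with a reporter at another locus, changing nothing else. A projection that now appears and traces back to labeled source neurons was probably tagged all along.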